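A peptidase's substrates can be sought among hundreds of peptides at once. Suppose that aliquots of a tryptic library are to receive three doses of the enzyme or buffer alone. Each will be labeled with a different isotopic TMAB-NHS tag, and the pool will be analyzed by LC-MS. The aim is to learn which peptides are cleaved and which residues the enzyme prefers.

Counting every intensity loss as cleavage can give false substrates. Bench experience is that TMAB-labeled peptides containing Cys, Tyr or His vary between channels without following enzyme dose, probably because reagent impurities modify these residues. This occurs in carboxypeptidase D digests of a tryptic library labeled at pH 9.5, and warrants precaution in similar screens. Excluding such peptides is workable, though not shown to outperform unfiltered analysis.

Reassign tags between replicates, since cleavage follows the enzyme and reagent effects follow the tag. Search with TMAB on N-termini and Lys, allowing nontryptic C-termini and variable Met oxidation, Tyr and His iodination (+125.897 and +251.793 Da), and Cys cyanylation (+24.995 Da).

Then remove every peptide containing Cys, Tyr or His, even in its unmodified form, and count the removals. For the remainder, calculate cleavage as 1 − (enzyme intensity / control intensity). At the highest dose, working cutoffs are at least 60% for good substrates and 20% to under 60% for weak ones. Analyze rising products separately, and report preferences for the three excluded residues as untested.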